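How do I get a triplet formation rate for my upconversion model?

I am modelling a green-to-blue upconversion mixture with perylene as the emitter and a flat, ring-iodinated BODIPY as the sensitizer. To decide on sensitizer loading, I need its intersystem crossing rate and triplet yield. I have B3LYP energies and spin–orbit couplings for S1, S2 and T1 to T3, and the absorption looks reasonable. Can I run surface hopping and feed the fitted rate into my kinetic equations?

Check the states above that window first, because your loading estimate will inherit any error in the rate. Your five states are probably all ππ*, with mutual couplings of a few cm⁻¹. Couplings of hundreds of cm⁻¹ come from iodine lone-pair nπ* states, roughly 2 eV above S1. Simply adding B3LYP roots is unsafe, since it can put these charge-transfer states over 1 eV too low, and mixing grows as (coupling/gap)².

Run ADC(2) for ten or so singlets and as many triplets, continuing until each iodine's nπ* states and the first C–I σ* states turn up. Compare functionals by orbital character, keeping the triple-zeta basis and pseudopotential fixed. Keep only those that place these states reasonably, even if S1 comes out 0.4 eV high. M06-2X and Tamm–Dancoff BHLYP are good candidates. Confirm the choice at relaxed and bent geometries, then propagate with the strongly coupled upper states included.

How far the fitted rate moves between functionals is untested. Try two acceptable ones and see whether your preferred loading changes.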